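Picture rings of actin, about twenty micrometres across, turning on a carpet of myosin motors. They arise when filaments collide, so you might load more filaments to get more rings. Beyond a moderate density you get fewer, and later, probably because the crowd locks itself into straight streams.

Now picture microbes converting an acid to an alcohol by way of an aldehyde. A slow aldehyde-making enzyme can outproduce a fast one in a fermenter, possibly because the fast one poisons its host. These systems have no machinery in common, but in each, too much of what drives the process reduces the result.

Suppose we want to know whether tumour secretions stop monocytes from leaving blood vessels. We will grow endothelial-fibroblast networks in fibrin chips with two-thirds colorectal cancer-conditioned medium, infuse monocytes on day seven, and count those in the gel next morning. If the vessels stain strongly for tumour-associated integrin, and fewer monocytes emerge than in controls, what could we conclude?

Notice that we have picked one forceful setting and assumed that the structure survives it. Organisation is often what gives way under excess. For filament load or enzyme speed, read conditioned medium, and for rings or alcohol, read working vessels. Once that medium reaches half the feed, networks take extreme shapes and perfuse unreliably, although the marker continues upward. So the staining would reassure us while monocytes might simply be failing to arrive. We could announce immune exclusion when we had bad plumbing.

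To make the count interpretable, use about one-third conditioned medium from 48 hours. Take out supplemental VEGF and FGF after the first day, because that is the schedule on which this dose works. Pilot leaving them in as well, since some labs get perfusable unconditioned networks that way. The limit is a qualitative one from a single cancer line, so try a lower fraction too, and settle on a dose only when 70 kDa dextran reliably crosses the day-seven network.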